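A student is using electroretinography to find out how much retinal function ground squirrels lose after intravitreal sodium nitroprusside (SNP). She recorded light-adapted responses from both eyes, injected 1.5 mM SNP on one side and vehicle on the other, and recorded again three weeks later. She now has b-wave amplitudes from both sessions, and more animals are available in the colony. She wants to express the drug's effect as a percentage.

The usual analysis divides the SNP eye's amplitude by its partner's. Its flaw is that SNP at damaging doses can injure both retinas, shrinking the denominator.

**Question 1. Suppose amplitudes start equal, then fall by 60% in the SNP eye and 50% opposite. What would she conclude?**

She would calculate 1 − 0.4/0.5 and report a 20% deficit, only a third of the real decline. Subtracting the two declines also fails, leaving ten percentage points.

**Question 2. What should she do instead?**

She should compute 1 − final amplitude/initial amplitude for every eye. She also needs squirrels given only vehicle in both eyes, matched for age and season and ideally randomized alongside new treated animals. The effect is the mean decline in SNP eyes minus the mean decline in those controls, with one value per animal.

**Question 3. How can she tell whether the partner eyes were harmed?**

She should compare their declines with those of the controls and count affected eyes while masked to treatment. This check matters because the evidence for opposite-eye injury is sparse and rests on imaging, leaving its functional cost uncertain.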